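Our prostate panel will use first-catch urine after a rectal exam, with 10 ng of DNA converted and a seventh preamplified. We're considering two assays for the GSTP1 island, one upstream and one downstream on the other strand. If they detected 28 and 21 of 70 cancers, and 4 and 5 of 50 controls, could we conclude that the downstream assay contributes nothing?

A weaker test is useless only if its successes fall inside the stronger one's. That is unsafe to assume when they rely on separate, sparse molecules, since luck helps decide which gets a template.

Your preamplification receives about 430 copies of each target before losses, few of them from tumor. Probably for that reason, assays on different regions and strands often detect different men, and the rectal exam doesn't abolish this. Ranking them by totals could cost you around nine cancers.

Calculate the independent yield, 28 + 21 − (28 × 21)/70, which is about 41. Keep roughly 70% of the increase over 28 to allow for shared shedding, and forecast 37. Treating controls likewise predicts seven or eight false positives, against four from the upstream assay alone.

Individual pairs range from largely redundant to effectively independent, so count the men positive by either assay in a pilot using patient urine, which cell line DNA cannot mimic. If the trade is worthwhile, run both, retain the stronger signal, score GSTP1 once, and recheck the panel's specificity.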